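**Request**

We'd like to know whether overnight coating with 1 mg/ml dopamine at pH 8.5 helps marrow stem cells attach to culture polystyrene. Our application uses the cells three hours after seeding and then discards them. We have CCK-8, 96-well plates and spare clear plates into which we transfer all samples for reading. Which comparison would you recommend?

**Reply**

The film's dark colour won't obscure readings made in a separate plate. An adhesive surface can also mislead when early gains are taken to predict growth: contact with polydopamine can slow division, for unknown reasons, leaving fewer, normally active cells and a lower signal over 24–72 hours. That requires time for cells to multiply, and yours are finished at three hours.

A standard attachment assay is therefore appropriate. Seed 4,000 cells per coated or uncoated well, wash identically at three hours, add CCK-8, and subtract the usual matching cell-free blanks. Results with this coating vary between labs, so let that comparison check whether attachment improves for you.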